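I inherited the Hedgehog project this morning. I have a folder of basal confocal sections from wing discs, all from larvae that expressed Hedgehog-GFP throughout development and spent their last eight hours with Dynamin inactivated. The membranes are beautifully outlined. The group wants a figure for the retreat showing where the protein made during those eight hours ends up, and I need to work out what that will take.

Blocked discs show different patterns depending on their expression history. Long-expressed Hedgehog coats basal membranes, while Hedgehog induced with the block forms apically biased puncta without that coating. My folder could therefore be showing old protein or simply more protein.

I need Gal80ts with shibire-ts, plus wild-type Dynamin in the source, so that one move from 18°C to 32°C starts both expression and the block. I'll image the full depth every 0.5 µm beside constitutive, unblocked and uninduced controls. Since the bias is only qualitative, my own XZ views will decide the planes.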